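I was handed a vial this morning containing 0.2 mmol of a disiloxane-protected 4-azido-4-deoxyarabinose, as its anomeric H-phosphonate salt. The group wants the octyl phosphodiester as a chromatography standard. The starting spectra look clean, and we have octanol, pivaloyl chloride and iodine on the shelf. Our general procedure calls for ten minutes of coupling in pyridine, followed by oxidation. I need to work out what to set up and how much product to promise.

What matters most is where the phosphorus sits. Once activated, it is a good leaving group on the anomeric carbon of a reactive sugar. If I surround that with pyridine, I risk making a lot of N-glycosyl pyridinium salt. I will use 2,6-lutidine, whose methyl groups obstruct attack at carbon. Displacement could also occur during oxidation, so I cannot borrow our usual iodine stock.

Tonight I will co-evaporate the salt with toluene and leave it under vacuum. Tomorrow I will dissolve it in 3 mL of dry lutidine, add 1.0 mmol of octanol and stir for ten minutes. Then 0.9 mmol of pivaloyl chloride goes in dropwise at room temperature.

I should allow about 22 hours, since the familiar timing belongs to pyridine. I will check aliquots by ³¹P NMR and move on when coupling finishes, because waiting longer opens the disiloxane.

Next I will cool to 0 °C, add 0.3 mmol of iodine in 2 mL of 50:1 lutidine/water and stir for an hour. I will quench with thiosulfate in triethylammonium bicarbonate buffer and extract into chloroform. The silica column needs 0–10% methanol in chloroform with 1% triethylamine, and may need repeating. A final buffer wash gives the stable triethylammonium salt.

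In CDCl₃ I want a phosphorus signal around −2 ppm and an anomeric proton still split by phosphorus, at 6–7.5 Hz. Peaks around −5 and −9 ppm would point to pivaloyl phosphonate and pivaloyl phosphate, respectively.

I will tell the group to expect roughly 40%, or 0.08 mmol. I cannot say how much better that is than pyridine would give, since the benefit has not been quantified. Nor is it known whether a short, cold pyridine reaction would work, and I will not stake our only vial on it.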